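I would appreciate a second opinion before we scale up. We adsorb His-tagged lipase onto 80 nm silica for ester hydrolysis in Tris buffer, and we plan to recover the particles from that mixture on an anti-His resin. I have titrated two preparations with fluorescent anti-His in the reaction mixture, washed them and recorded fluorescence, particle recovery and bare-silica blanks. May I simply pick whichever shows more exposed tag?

Yes. Such readings can greatly overstate access when particles later enter concentrated serum or plasma, where loosely bound proteins probably cover the epitopes. Your catalyst stays in a Tris reaction mixture, which is also where you labelled it, so that concern does not apply.

Normalise each reading to the amount of silica recovered, subtract the matching blank and fit a saturation curve for each preparation. Choose the higher plateau, provided the gap exceeds replicate scatter. Then confirm capture on a little resin, as you normally would before scaling up.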